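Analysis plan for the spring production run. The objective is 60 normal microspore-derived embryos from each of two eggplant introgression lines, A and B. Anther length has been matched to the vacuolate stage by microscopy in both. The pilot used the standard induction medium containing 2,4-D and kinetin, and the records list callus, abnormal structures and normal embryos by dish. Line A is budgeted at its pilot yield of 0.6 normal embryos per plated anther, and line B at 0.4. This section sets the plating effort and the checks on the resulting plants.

Divide each target by that line's own yield on the existing medium. This gives 60 / 0.6 = 100 anthers for A and 60 / 0.4 = 150 for B, before allowing for lost dishes.

This calculation would fail for a line whose properly staged anthers formed only callus. Such a line would first need a trial on another induction medium, namely half-strength MS with 15 g/L sucrose, 2 mg/L zeatin riboside and no auxin. Both lines here produce embryos well, so production will proceed on the standard medium without that comparison.

We will record embryos and callus separately for each dish. Yield will exclude albino and abnormal structures, and growth from the cut filament will be disregarded as somatic. Early globular structures will be verified by sectioning a sample.

Nursery space will be reserved for about 25 plants per line, since somewhat under half of normal embryos can be expected to establish. Flow cytometry will determine ploidy. Diploids will be accepted as doubled haploids if they retain under about 5% heterozygosity at markers heterozygous in the donor.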